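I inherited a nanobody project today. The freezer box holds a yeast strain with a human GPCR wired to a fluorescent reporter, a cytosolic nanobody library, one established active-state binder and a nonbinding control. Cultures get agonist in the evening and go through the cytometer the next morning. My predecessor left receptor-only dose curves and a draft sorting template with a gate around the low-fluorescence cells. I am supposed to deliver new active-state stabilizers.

Each cell's fluorescence accumulates over hours and reflects both how much receptor reached the surface and how well each copy signals. My nanobodies are present while receptor is being made, so they could alter both. Below saturation, I multiply the two effects. Hypothetically, eight times the receptor at half the signaling gives four times the output. A blocker that also chaperones could therefore land far outside that draft gate, while another could really dim the cells.

So I will first run agonist curves for the established binder and the control in the library vector, taking background-subtracted ratios at zero and maximal dose. If the binder inhibits, the gate stays. If it enhances, I will gate bright where it is best enriched, leaving room for twofold enhancers, and then recover baseline cells without agonist to lose constitutive activators.

Retransformed enhancers must repeat the higher maximum without a raised baseline. I also need an unrelated receptor and an agonist-affinity shift. Chaperoning is only thinly supported, so I will measure surface receptor myself.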